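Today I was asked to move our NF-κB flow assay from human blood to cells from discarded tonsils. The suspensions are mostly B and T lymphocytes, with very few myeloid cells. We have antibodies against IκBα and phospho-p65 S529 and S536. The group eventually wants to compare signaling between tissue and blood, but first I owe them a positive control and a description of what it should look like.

My first instinct is that PMA without ionomycin will leave many T cells IκBα-high. That instinct comes from cytokine assays, though, which also need calcium signaling. Here I only need protein kinase C to turn on IκB kinase. In blood mononuclear cells, PMA alone does that in essentially all T and B cells. If I wrote "partial response expected," I would be allowing bad runs to pass.

The blood pattern has only been established in a few donors, after overnight culture, and tonsil could differ. I will therefore carry rested blood cells alongside as a reference.

1. I will divide each sample among vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS, and incubate for 30 minutes in a 37°C water bath.
2. I will stop with ten volumes of fixative for 10 minutes at 37°C, then permeabilize in methanol-based buffer on ice for 30 minutes.
3. After blocking, I will stain the three signaling markers together with CD3, CD20 and HLA-DR. Our CD19 and CD14 clones would need validating under this treatment first.
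4. I will gate T and B cells, and approximate blood monocytes as HLA-DR-positive cells lacking CD3 and CD20.
5. I will overlay each lineage on its own vehicle, looking for IκBα moving left and phospho-p65 moving right. This pilot will set the expected distance for each marker, since an entire peak can move and still overlap vehicle.

In the reference, PMA should move both lymphocyte populations completely, with no robust monocyte shift. LPS should move only the monocytes.

If a large T cell subset stays behind in both materials, I will check the PMA stock, bath temperature and fixation. If it happens only in tonsil, I will examine viability and baseline activation before calling it a tissue difference.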